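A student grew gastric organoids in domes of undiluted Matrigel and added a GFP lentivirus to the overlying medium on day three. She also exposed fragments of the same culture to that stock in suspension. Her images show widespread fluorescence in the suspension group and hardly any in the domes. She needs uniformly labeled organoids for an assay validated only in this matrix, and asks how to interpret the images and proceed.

An organoid turns fluorescent only if vector reaches a cell and that cell is then transduced and expresses the reporter. We can therefore write, approximately, that the positive fraction equals A times T, where A is the chance of access and T is the chance of labeling given access.

In suspension, A is close to one, so that group estimates T. Dividing the embedded positive fraction by the suspension fraction then gives a rough estimate of A. Her T is high and her ratio is near zero, which points to poor access.

The value of A belongs to a particular matrix. Carrying it over from pure Matrigel to a 1:1 mixture with 0.5 wt% alginate microgels would underestimate labeling more than tenfold, because that composite admits vector well. Textbook alginate pore sizes would also mislead.

Her domes contain only Matrigel, however, so the familiar expectation of almost no transduction holds. She should transduce in suspension, select the labeled cells and embed them as usual, confirming that fluorescence extends throughout each organoid.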